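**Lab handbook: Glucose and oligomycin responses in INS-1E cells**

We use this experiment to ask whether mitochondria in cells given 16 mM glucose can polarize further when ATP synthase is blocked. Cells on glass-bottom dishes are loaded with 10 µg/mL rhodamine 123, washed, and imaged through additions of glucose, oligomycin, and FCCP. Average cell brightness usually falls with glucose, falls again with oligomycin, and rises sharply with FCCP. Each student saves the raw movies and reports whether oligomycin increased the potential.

Answer this from the fluorescence over the nucleus. Whole-cell brightness reports cytosolic dye only while quenching holds mitochondrial fluorescence constant, and oligomycin can dim mitochondria without hyperpolarizing them. Because they supply at least ten times more light, a 5% dimming can resemble a halving of cytosolic dye.

1. **Load for 30 minutes at 37°C, then wash.** This lets mitochondrial dye reach quenching concentrations.
2. **Image with a 60×, NA 1.4 objective at about 0.2 µm per pixel.** You need to distinguish nuclei from mitochondria. If an old movie cannot, leave its oligomycin step uninterpreted.
3. **Record baseline, glucose, oligomycin, and finally 1 µM FCCP.** Baseline supplies the reference, and FCCP supplies a known depolarization.
4. **Spatially high-pass filter a copy.** Choose a cutoff that keeps mitochondria and removes diffuse light, so their brightness can be followed separately.
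5. **Make a maximum projection of that copy over time, and draw nuclear regions that mitochondria never enter.** Even a brief visit from a bright mitochondrion would contaminate the reading.
6. **Measure these regions in unfiltered, background-subtracted frames and divide by baseline.** Nuclear dye follows cytosolic dye, so a fall indicates hyperpolarization. Check that FCCP raises it.
7. **Overlay the nuclear, filtered mitochondrial, and whole-cell traces.** This is the deciding step. If the last two drop while the nucleus stays flat, you have no evidence of hyperpolarization. Reproducibility and a normal FCCP response cannot exclude the artifact, and normalization cannot remove it.
8. **Confirm with calibrated, nonquenching TMRM and a plasma membrane potential indicator.** Nuclear traces are only semiquantitative, and comparisons between samples depend on mitochondrial content and starting potential.

A flat response suggests that potential was already near its maximum. It does not show that ATP synthesis was absent.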